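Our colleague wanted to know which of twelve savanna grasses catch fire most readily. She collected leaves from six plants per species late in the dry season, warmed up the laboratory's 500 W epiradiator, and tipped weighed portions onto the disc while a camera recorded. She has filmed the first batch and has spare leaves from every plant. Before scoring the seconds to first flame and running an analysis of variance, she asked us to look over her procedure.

Check a few clips before burning anything else. Fine grass touching a 500 W disc can flame as it lands, leaving no delay to compare. The analysis would then mostly describe how the leaves were tipped, and extra plants or a faster camera would be unlikely to rescue it.

If flames appear during placement, repeat the work with less heating. Support the leaves on 2-mm wire mesh about 1 cm above the disc, aiming for a thermocouple reading of 370–400 °C at the empty mesh and a steady vertical airflow of 0.1 m/s. Use 0.2 g of 2-cm pieces. Expect delays of roughly 1–4 s, which can be counted at 25 frames per second.

These settings rest on limited evidence, so try the extremes first. The thinnest, driest leaves should take clearly longer to ignite than to place, and the thickest, wettest should still flame. Raise the mesh for immediate ignition, lower it for smouldering, and then fix it. Include oven-dried leaves from each plant, since fresh rankings may largely reflect moisture.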